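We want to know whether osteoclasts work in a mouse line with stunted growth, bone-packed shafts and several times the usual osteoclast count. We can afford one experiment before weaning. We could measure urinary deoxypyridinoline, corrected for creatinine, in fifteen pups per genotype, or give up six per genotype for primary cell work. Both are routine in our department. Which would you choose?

Most people would ask about urine dilution, which your creatinine correction addresses. I'd ask instead whether one group simply has more sources of signal. Many weak sources can outscore a few strong ones and be mistaken for strong themselves. Genome mappers see something similar when a region present in extra copies fills with apparent protein-binding sites, probably because its background is multiplied.

Urine collects collagen fragments from the entire skeleton, and your mutants have more bone with more cells on it. That is probably why serum CTX, a related marker, can run at two to three times normal in mice whose osteoclasts barely resorb. I can only suspect the same of deoxypyridinoline, but a high value could wrongly clear your cells. Scaling either marker to TRAcP 5b would be unsafe, as the mutation might hinder that enzyme's release.

Choose the cells, and test resorption itself. Since the shafts are packed, use spleens from both genotypes. Differentiate the precursors with 25 ng/ml M-CSF and 50 ng/ml RANKL, for seven days on mineral coating and longer on bone slices to cover collagen digestion. Count multinucleated TRAP-positive cells in parallel wells, and compare resorption per osteoclast, with one value for each mouse.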